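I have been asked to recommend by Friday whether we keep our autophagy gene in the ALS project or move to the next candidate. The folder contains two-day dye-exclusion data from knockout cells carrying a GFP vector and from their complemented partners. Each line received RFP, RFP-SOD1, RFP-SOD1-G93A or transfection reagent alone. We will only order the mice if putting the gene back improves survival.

I could wrongly drop this gene if I start from mutant-to-control ratios. The knockout may struggle with any overexpressed protein, including plain RFP, so numerator and denominator could sink together and mimic the complemented line.

I will therefore divide the viable fractions for RFP, normal SOD1 and G93A by their own line's reagent-only fraction. Controls near one in both lines would justify the usual ratios. Otherwise, my recommendation will rest on the reagent-normalised values, controls included. If complementation lifts all three, that suggests general protection. Only a gap between G93A and normal SOD1 supports mutation-specific toxicity.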